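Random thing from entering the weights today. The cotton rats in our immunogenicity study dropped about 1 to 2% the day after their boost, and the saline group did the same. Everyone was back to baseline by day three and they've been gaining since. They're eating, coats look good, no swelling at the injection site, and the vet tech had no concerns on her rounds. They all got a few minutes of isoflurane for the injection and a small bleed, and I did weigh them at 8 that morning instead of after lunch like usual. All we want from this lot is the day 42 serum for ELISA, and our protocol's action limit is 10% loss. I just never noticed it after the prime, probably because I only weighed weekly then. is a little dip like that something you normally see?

Yes, a 1 to 2% dip the day after handling and anesthesia is normal, and nothing you describe would worry me. In a 100 to 150 g cotton rat, that's only 1 to 3 g, which is well within what gut contents and hydration can shift in a day.

The saline group doing the same points to the procedure and the weighing time rather than the vaccine. Isoflurane, handling and a small bleed commonly put animals off food and water for a few hours, and weighing at 8 instead of after lunch can move the number a little in either direction. You're probably right about the prime too, since weekly weights would miss a dip that's gone by day three.

They've recovered, they're gaining, and they never came near your 10% limit, so carry on to day 42 as planned. There's no reason to expect any effect on the ELISA titers. Just note the earlier weighing time, anesthesia and bleed beside that day's entry so the dip explains itself later, and keep to a consistent time of day when you can.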